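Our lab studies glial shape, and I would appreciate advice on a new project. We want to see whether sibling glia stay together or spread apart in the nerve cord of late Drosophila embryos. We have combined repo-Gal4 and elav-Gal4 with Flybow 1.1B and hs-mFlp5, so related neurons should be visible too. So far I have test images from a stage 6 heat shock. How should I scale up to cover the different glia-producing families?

Add a second induction time before you add more embryos. Glia come from both early and late neuroblasts, and the color change seems to occur in the delaminated neuroblast, often beyond its first division, instead of in the ectodermal sheet. Stage 6 alone is likely to give you very few clones from a late source such as NB6-4.

Take one-hour lays at 25°C and assign each plate to either stages 5–8 (2.5–3.5 hours) or stage 11 (6–7 hours). Seal it and heat it once at 37°C, trying 28 minutes first. Early plates then need 16–18 hours at 14.5°C and 5.5 hours at 25°C, while late plates need 20 hours and 2 hours, respectively. View them live at stages 16–17, relying on the early plates for early families.

Be cautious about calling differently colored glia unrelated, because a sibling born before the switch will not share the new color. Confirm family membership against DiI-labeled lineages. Since the switching time has only been deduced, record which families each schedule delivers and adjust accordingly.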